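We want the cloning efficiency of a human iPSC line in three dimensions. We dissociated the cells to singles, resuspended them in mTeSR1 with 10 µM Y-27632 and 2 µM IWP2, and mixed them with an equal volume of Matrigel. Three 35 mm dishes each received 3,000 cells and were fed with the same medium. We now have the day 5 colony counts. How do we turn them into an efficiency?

Start from how a colony arises. Each of N seeded cells survives isolation with probability s, and each survivor grows into a countable colony with probability g. The expected count is C = N × s × g, so C/N estimates the chance that a cell does both.

The count cannot separate s from g. A medium that lets isolated cells die therefore makes a capable line look poor. This can happen in sparse Matrigel cultures in Essential 8, which lacks albumin, even with Y-27632 present. There, the remedy is to seed with 1% serum albumin as well as 10 µM Y-27632. Results vary between laboratories, so anyone using Essential 8 should check with and without albumin.

These cells, however, were seeded in mTeSR1, which already contains albumin. They had both components from the start, and the ordinary calculation applies:

Cloning efficiency (%) = 100 × C/N.

With N = 3,000, divide each dish's count by 30. Report the mean and standard deviation of the three values, and state the medium used.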